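A modeller fitting molecular energies would naturally assume that subtracting the training average is harmless. In models whose interactions vanish as atoms separate, however, this declares free atoms as stable as the molecule. Test errors improve slightly, while unsampled barriers can turn into energy drops, probably because no deep binding well has been built.

An analyst studying fat by NMR may just as readily assign one decay function to each phase. The fit then reports α crystals where diffraction finds none. Probably the function for the other crystal forms is too rigid, and the α term takes up the remainder.

Each analysis settles something uncertain beforehand, and the adjustable terms pay for it.

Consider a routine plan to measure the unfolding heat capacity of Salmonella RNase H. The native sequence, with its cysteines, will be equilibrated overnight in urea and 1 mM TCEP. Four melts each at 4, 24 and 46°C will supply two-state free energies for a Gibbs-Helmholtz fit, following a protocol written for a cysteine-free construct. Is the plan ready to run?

What is settled beforehand here is the number of states, the counterpart of the energy reference or decay function. ΔCp, like the interactions or α fraction, is left to compensate. An inflated cold value would make it too small, and three temperatures cannot expose a faulty three-parameter curve.

There is specific reason for suspicion. In the wild-type E. coli enzyme, apparent ΔG holds level below 15°C despite reductant. One cysteine is necessary, and the cysteine-free variant behaves normally. Whether Salmonella's enzyme does likewise needs checking. Since the mechanism is unknown, we cannot substitute a better model as the modeller can, and must find where the existing one holds.

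Revise the plan to duplicates at 4, 10, 15, 24, 32, 39 and 46°C. Fit without the two coldest, then see whether they depart systematically from the prediction, beyond its uncertainty and their scatter. If a plateau is present, ΔCp should rise and then settle as the lower cutoff is raised. Exclude and report that range, but retain cold points that follow the curve.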